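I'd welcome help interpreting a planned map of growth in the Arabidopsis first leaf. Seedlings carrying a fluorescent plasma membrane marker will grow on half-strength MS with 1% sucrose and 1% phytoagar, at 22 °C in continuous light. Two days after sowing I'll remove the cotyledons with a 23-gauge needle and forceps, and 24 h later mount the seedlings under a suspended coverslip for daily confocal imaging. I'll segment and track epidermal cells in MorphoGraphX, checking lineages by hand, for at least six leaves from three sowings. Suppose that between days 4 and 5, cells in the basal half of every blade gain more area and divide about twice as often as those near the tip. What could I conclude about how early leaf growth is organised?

The step most likely to disturb your leaves is cotyledon removal, which both wounds the seedling and takes away reserves. An Arabidopsis seed weighs roughly 20 µg, whereas each millilitre of your medium contains 10 mg of sucrose, hundreds of times that mass. Carbon will not run out, although uptake through the root may limit the overall pace. Acute wound signalling peaks over minutes to hours, and your interval begins about 48 h after cutting. To create your result, a lingering effect would have to double basal division relative to the tip across a blade only a few hundred micrometres long, in every leaf. General slowing is much more plausible, and your pattern matches the established behaviour of intact Arabidopsis leaves.

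Daily imaging could also be too slow for the divisions. With cell cycles of very roughly 12–24 h, however, a cell should usually leave one to four descendants between images, which hand-checked lineages can resolve. Any missed divisions would mostly be in the faster region and would shrink the difference.

The mount deserves a thought, since days under water would restrict gas exchange and could stall growth. You haven't specified prolonged submergence, and sustained expansion and division would argue against arrest. Use perfluorodecalin or unmount between sessions.

You could conclude that by days 4 to 5, epidermal growth in the first leaf is already organised along the base-to-tip axis, with more growth and about twice the division frequency towards the base. Express area gain relative to starting area, summing each cell's descendants. The pattern is consistent with the tip beginning to mature first. One interval does not show a moving arrest front, identify the signal or establish that division drives growth, and the absolute rates belong to your dissected, sucrose-fed seedlings.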